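This guidance is for measuring tissue glucose uptake with peroxide-detecting glucose oxidase electrodes in a few microliters of unperfused liquid. Once flow stops, applying the flow calibration directly can overestimate glucose and underestimate uptake. With single-layer enzyme hydrogels on platinum, in drops under 7 µL at 150 µM glucose, evaporation-corrected current rises by about half without any tissue present.

The enzyme's own hydrogen peroxide accumulates, adds current and takes hours to clear. Evaporation adds further upward drift.

Check your setup by stopping flow on tissue-free drops at your planned volume, glucose concentration and duration, with an enzyme-free, hydrogel-coated electrode in each. Direct calibration is reasonable if enzyme-free current stays small relative to the glucose signal and evaporation-corrected glucose reads correctly.

If peroxide contributes substantially, the first thing to try is modeling it as a second species. Calibrate under flow before and after each run to track sensitivity loss, and record static current for hours. Fit drop volume as V(t) = V0 − E·t and correct the background-subtracted current I as y = I·V(t)/V0. Assuming a well-mixed drop, a linear sensor and first-order uptake, fit

y = a·exp(−kP·t) + c·exp(−k·t).

Here kP describes peroxide clearance, and k = kE + kS sums the enzyme and tissue rate constants, all referred to the whole drop. For a coating that collects half its peroxide, kE ≈ S/(F·V0), where S is the calibration slope and F is Faraday's constant. Estimated glucose is C(t) = C0·exp(−k·t)·V0/V(t), and uptake is kS·C(t)·V(t).

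Provisionally take the faster rate as k. The decay in a peroxide-only drop may help identify kP, though clearance could differ with tissue present. Traces that initially rise can give complex exponents, which cannot separate depletion from clearance, so do not take uptake from those fits.

Current falls faster with larger spheroids, probably because they consume more glucose, though fitted rates could also reflect diffusion delays or peroxide removal by cells. Assay glucose in tissue drops harvested at a few times, and rely on the assay if the model disagrees.

Direct calibration remains appropriate under continuous flow, apart from some downstream peroxide carry-over. For unknown reasons, some static setups also show little interference, over an hour in 10 µL at 0.5 mM glucose or over several minutes at millimolar glucose.

By default, include enzyme-free electrodes and tissue-free drops in every static run, even in serum or at physiological glucose, and model only when they show substantial interference.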